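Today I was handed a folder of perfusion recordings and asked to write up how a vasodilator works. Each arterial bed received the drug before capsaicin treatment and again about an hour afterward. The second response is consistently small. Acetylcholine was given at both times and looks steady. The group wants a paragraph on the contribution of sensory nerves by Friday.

My first instinct was to trust the acetylcholine, but total relaxation cannot tell me whether nitric oxide (NO) survived. In rat mesentery, at least, calcitonin gene-related peptide freed by capsaicin can nearly silence stimulated endothelial NO within the hour, while prostanoids fill the gap.

I need companion beds, treated with capsaicin or vehicle, challenged with 100 nM acetylcholine under 10 µM indomethacin and 70 mM KCl. That strips away prostanoids and hyperpolarization. An NO donor will check the muscle. Friday's paragraph will say "capsaicin-sensitive, through either sensory nerves or endothelial NO."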